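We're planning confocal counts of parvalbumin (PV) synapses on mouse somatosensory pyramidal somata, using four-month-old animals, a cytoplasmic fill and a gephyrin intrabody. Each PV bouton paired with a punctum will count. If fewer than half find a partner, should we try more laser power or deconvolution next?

Best answer: Both options assume that every real case carries the required signal. When some barely do, a mandatory threshold selectively deletes them. Mass spectrometrists see this when an intensity filter removes a compound's weak ions while sparing the strong ones.

Your threshold is visible gephyrin, so you could dismiss genuine synapses, mainly smaller ones, or tune the images until noise supplies partners.

With intrabody imaging, about 60% of apposed PV boutons can lack signal. Some may be bystanders, but even verified somatic inhibitory synapses can be negative 20–35% of the time. Experience differs between labs, so check: strong puncta on the same cell's dendrites, at a similar depth, argue against labelling failure. Then count PV/VGAT boutons with GABA-A receptor α1 between them and the soma, validate against shifted channels, and log gephyrin as a separate property.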